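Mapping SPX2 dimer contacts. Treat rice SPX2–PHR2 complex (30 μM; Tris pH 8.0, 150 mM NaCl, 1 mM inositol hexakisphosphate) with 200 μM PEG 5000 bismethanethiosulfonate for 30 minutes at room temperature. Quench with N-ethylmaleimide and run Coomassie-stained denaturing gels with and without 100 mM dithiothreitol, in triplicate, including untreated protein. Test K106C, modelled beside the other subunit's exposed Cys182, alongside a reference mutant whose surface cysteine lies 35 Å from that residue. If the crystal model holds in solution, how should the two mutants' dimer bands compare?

The comparison depends on the reagent bridging nearby cysteines while failing to bridge distant ones, so its reach matters. PEG 5000 is a flexible chain of about 110 ethylene oxide units, with an extended length of roughly 400 Å and a typical end-to-end distance of roughly 50–60 Å. Once one end attaches, the other readily samples a site 35 Å away. A rough random-coil estimate gives effective concentrations of 1–3 mM at both the adjacent and reference positions, differing only about twofold. Both exceed the 200 μM free reagent competing to cap the second cysteine, so both bridges should usually close, compressing the difference in yield further.

Crosslinking between colliding complexes could also give a dimer band. However, at 30 μM, other complexes are far more dilute than the tethered partner, so this should be a minor contribution.

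The attached PEG also slows migration, so singly modified monomers may resemble larger species. Dithiothreitol removes both these adducts and true bridges, and therefore cannot distinguish them. N-ethylmaleimide caps the remaining thiols and should limit exchange during denaturation.

If the crystal model holds, both mutants should give substantial, broadly similar, dithiothreitol-sensitive dimer bands, assuming comparable cysteine accessibility. That would support association but neither confirm nor refute the 106–182 contact. Testing the contact requires a short reagent, such as 1,2-ethanediyl bismethanethiosulfonate, or direct disulfide formation, with wild-type and K106C/C182S controls. K106C should then crosslink much more strongly than the reference.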